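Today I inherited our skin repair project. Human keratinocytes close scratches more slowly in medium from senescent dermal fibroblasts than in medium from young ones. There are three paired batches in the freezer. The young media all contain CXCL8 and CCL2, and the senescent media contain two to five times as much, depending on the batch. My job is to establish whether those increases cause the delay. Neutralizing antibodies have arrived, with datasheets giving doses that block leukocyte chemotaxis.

A scratch can close slowly from either too much chemokine or too little, and the images will not tell me which. If my keratinocytes use the amounts in young medium, saturation could carry them straight past recovery. The datasheets only describe blockade, so I have to find the dose that restores the baseline myself.

First, I will calculate 1 − young/senescent for each factor in each pair. A twofold rise suggests removing half, and a fivefold rise four fifths. This untested guide ranks my batches but gives no antibody concentration.

Next, I will titrate in the scratch assay at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, moving the range if potency or chemokine load requires it. Steps must be twofold or less because one doubling might overshoot. I need each antibody separately and both together, since the pair may take less of each.

Every condition goes into both media. That matters most, because the young medium reveals when I am removing signal the cells need. Both media also get isotypes matched for total IgG, and serum provides a positive control.

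Using percentage closure, rescue is (senescent with antibody − senescent with isotype)/(young with isotype − senescent with isotype). Comparing against young medium with antibody could make two equally slow wells look like success.

I will pick the lowest dose that approaches 1 and leaves the control unslowed, confirm it and its neighbors on independent batches, and retitrate where chemokine levels differ.

If rescue fades at higher doses while controls slow and isotype does nothing, I will suspect over-neutralization. If controls slow without any rescue, I will try lower and intermediate doses before pursuing other mediators.

The bell shape is only inferred from limited trophoblast work and may not hold in skin. I will check by adding graded recombinant chemokines to young medium. Any other readout will need its own titration.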